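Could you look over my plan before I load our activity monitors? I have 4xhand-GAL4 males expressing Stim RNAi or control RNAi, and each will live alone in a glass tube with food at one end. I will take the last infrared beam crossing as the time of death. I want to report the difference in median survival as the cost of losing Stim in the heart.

That difference would blame the heart for deaths linked to damaged wings. Your driver probably hits the wing hearts too, and torn wings may stick inside tubes. In vials, expect roughly 2.5-fold inflation, though the size in monitors is uncertain.

On eclosion day, clip both wings from every male, controls included, under matched brief CO₂. Load them after recovery and confirm deaths by eye. Report the clipped control median minus the clipped knockdown median. Reserve some channels for winged males to gauge the inflation, and confirm with tinC-GAL4, which spares wings.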